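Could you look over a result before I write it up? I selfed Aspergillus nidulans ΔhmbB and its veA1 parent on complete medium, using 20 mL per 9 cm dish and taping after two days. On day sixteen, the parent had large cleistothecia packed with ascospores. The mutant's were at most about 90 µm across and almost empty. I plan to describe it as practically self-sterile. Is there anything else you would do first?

This mutant's fertility depends on aeration, and tighter restriction is not always better. Taped plates and ordinary unsealed ones both make it look almost sterile, even while the parent thrives.

Regrow both strains on 40–45 mL per dish, lidded but never taped, at 37 °C in darkness. At four weeks, look along the colony perimeter for a few normal-sized cleistothecia and score them separately. Spore numbers keep rising to six weeks, but viability dwindles to nothing. Support for this is thin, so keep taped and ordinary unsealed plates alongside before choosing your wording.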